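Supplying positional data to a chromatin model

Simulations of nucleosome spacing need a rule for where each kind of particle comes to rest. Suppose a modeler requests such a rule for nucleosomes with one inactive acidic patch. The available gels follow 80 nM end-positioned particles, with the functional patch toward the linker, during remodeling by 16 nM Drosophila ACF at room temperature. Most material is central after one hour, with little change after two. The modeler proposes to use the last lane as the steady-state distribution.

A resting rule must come from a completed reaction. ISWI enzymes carry an asymmetric octamer toward its functional patch, so in this orientation the center lies partway along the route. The gel band first rises and later falls.

When enzyme is limiting, the fall can require a night or several days. The likely reason is slow equilibration. For a remodeler that binds as a dimer,

maximum fraction of nucleosomes bearing a pair = [enzyme]/(2 × [nucleosomes]),

which here is 0.1. Movement is also expected to slow as the remaining linker shrinks. Using the two-hour lane would therefore build centering into a model that ought to contain directional travel.

Obtain the input in six steps, of which the first two are the most important.

1. Collect samples at 0, 1, 4, 16 and 60 minutes, continuing at 4, 17, 48 and 90 hours.
2. In parallel, put enzyme in excess, for example 100 nM ACF with 40 nM nucleosomes. Include 15- and 30-second samples to catch the rise.
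3. Run symmetric wild-type particles for comparison, and maintain an ATP-free mixture to the last day to measure unassisted movement and breakdown.
4. Divide the centered, end-positioned and free DNA signals by the lane total. ATP-dependent free DNA and hexasomes may be true products, since overrunning an end appears to destabilize the particle.
5. Require agreement among late samples several-fold apart in time, and between those and the excess-enzyme product. Treat disagreement first as incomplete remodeling. Check a stall by supplementing separate aliquots with ATP or enzyme.
6. Locate the octamer by histone-DNA cross-linking. Mobility cannot distinguish the ends, and the octamer may overhang one by a few tens of base pairs.

If the distribution is still changing, give the modeler a direction only. The schedule rests on qualitative evidence, and 90 hours does not guarantee completion. A pilot will show whether warmer conditions or more active enzyme permit a shorter one.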